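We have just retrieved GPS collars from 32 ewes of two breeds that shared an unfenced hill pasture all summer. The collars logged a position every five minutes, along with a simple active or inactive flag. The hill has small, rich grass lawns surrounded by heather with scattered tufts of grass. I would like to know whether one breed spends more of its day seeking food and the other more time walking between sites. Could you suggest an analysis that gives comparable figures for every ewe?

Foraging tracks can contain more than one scale of search. A ewe may circle tightly on a lawn and then weave slowly through the surrounding heather. A model offering only search and transit must divide that weaving between them, so a breed that favours scattered tufts could appear to forage less. I would proceed as follows.

Begin by fixing inactive intervals and unreliable stretches as separate known states. Choose the cutoffs to suit your collars and five-minute schedule.

Fit two hidden Markov models to the whole flock, one with two movement states and one with three. Pooling gives each label the same meaning in both breeds. Model distances with gamma distributions and turns with wrapped Cauchy distributions of mean zero, trying some 25 plausible random sets of initial values. In the larger model, increasing step length and persistence identify focused search, broad search and transit.

Spend most of your effort examining the two fits. Do the two-state step distributions overlap heavily? Are winding paths through heather mapped as transit? The third state earns its place if it takes over those paths and leaves transit as brisk, direct walking. If it makes no sense on the map, use two. Treat BIC as advice only, because it readily rewards added states.

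Then examine the transition matrix. With nested searching, ewes should seldom jump between transit and focused search without passing through broad search.

Finally, list focused, broad and combined search for each ewe, and repeat the breed comparison with each model. Individuals can shift by very different amounts, so one multiplier cannot repair the two-state figures.

Positions alone cannot establish that the middle state involves eating. It may be ambling, or part of a continuum. Describe both search states as putative foraging until you have checked them against video or detailed accelerometer records.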